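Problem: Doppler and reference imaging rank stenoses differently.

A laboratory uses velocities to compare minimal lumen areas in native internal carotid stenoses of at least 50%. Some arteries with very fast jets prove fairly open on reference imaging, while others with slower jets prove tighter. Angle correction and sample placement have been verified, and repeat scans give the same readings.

Likely cause: Lesion length has been ignored. Beyond roughly 7 mm, added length is associated with higher velocity for an unchanged area, even though resistance arguments point the other way.

Confirm it: The effect is not seen everywhere, so plot your area errors against length. Look for long lesions being judged too tight. Use intravascular ultrasound or densitometry for reference area, since assuming a circle from angiographic diameter can roughly halve it.

Remedy: Measure the full narrowing (L, mm) on the diastolic angiogram where it appears longest. Avoid intravascular lengths, because the probe slides with each heartbeat. Fit the highest systolic and end-diastolic velocities (m/s) against L/A and solve for A in mm². Starting equations are A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63), which should roughly agree. On patients withheld from fitting, accuracy should improve and the length trend should vanish.

Limits: Distrust shorter lesions, velocities near or below the intercepts, and areas exceeding the normal distal lumen. Stents, heavy calcification, near-occlusion and contralateral stenosis of 50% or more are not covered. Never base treatment solely on these estimates.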